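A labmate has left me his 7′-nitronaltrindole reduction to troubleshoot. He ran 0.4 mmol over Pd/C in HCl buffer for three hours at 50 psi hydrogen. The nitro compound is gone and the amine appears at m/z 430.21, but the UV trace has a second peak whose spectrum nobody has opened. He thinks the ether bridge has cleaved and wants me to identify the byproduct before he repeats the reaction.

Bridge opening would give 432.23, but I should not assume it with HCl present. This substrate can pick up chlorine despite the hydrogen, probably on the phenol ring, although the reaction is poorly documented.

I will open that peak's positive-ion spectrum and look for 464.17 and 466.17 together at roughly 3:1. That would indicate the monochlorinated amine, 34 Da above the target. If I find it, I will estimate its level, purify this batch and have him repeat the reduction on the free base, swapping HCl for acetic acid.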